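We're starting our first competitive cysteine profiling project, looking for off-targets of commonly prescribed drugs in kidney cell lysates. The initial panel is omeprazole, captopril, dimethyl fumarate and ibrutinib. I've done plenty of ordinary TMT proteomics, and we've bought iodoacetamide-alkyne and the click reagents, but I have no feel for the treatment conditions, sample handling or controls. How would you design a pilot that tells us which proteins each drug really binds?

I'd run a peptide-level competition experiment in one TMT 18-plex: four drugs at two concentrations in duplicate, plus two vehicle channels. Repeat it with independent lysate. Competition identifies candidate sites, and proving binding takes a follow-up.

1. Lyse fresh cells by sonication in PBS, pH 7.4, without reductants or cysteine-reactive protease inhibitors. Use 250 to 500 µg per channel at 2 mg/mL.
2. Treat for an hour at 37 °C with fresh stocks and matched 1% DMSO. Start with 1 and 10 µM ibrutinib, 10 and 100 µM omeprazole and captopril, and 50 and 200 µM dimethyl fumarate.
3. Add 100 µM iodoacetamide-alkyne for an hour at room temperature in the dark.
4. Click for an hour with 100 µM desthiobiotin azide, 1 mM copper sulfate, 100 µM TBTA and 1 mM TCEP.
5. Precipitate, reduce, alkylate and digest. Enrich on streptavidin, elute with 50% acetonitrile containing 0.1% TFA, dry and TMT-label. Keep some input to check for protein loss.
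6. Use SPS-MS3 if available, searching the probe tag and carbamidomethylation as variable modifications. Shortlist sites showing dose dependence and at least 50% signal loss in both runs.

First check the chemistry on a gel with fluorescent azide, including no-probe and 1 mM NEM-pretreated controls. Don't expect selective drugs to change the bands visibly.

Dimethyl fumarate should give the most hits. Ibrutinib should give few, and kidney cells generally lack BTK, so spike in Ramos lysate for a positive control at Cys481. Captopril binds ACE noncovalently, so any hits probably reflect disulfide chemistry. Omeprazole is acid-activated but can react at neutral pH, so follow up with longer incubations and a DTT-then-desalt step before probing to separate reversible from stable modification. Its DTT-resistant adducts are probably thioethers and often retain only the benzimidazole half (predicted +146.05 Da), so use an open search when mapping them.

Oxidation and conformational changes also reduce labelling, so confirm your best hits by direct adduct MS, cysteine mutants and live-cell treatment at clinically relevant concentrations. For noncovalent targets, particularly captopril's, thermal proteome profiling is the better tool.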